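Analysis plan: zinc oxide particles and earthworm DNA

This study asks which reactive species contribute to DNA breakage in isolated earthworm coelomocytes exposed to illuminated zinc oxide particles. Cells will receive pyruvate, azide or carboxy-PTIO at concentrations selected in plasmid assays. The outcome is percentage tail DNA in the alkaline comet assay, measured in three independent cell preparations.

We will first compare unexposed, scavenger-treated coelomocytes with identically handled buffer and vehicle controls, because reagent damage can masquerade as failed protection. Although it protects plasmid, carboxy-PTIO can alone cause approximately 60% visually scored comet damage in lymphocytes, unchanged by plasma. Evidence from other systems is mixed, so the analyst must check these cells directly.

Only where baselines are low and similar will protection be calculated, as 1 − (exposure-induced increase with scavenger)/(increase with vehicle). Missing or elevated baselines will make the species' role undetermined, since subtraction would make a toxic reagent look protective.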